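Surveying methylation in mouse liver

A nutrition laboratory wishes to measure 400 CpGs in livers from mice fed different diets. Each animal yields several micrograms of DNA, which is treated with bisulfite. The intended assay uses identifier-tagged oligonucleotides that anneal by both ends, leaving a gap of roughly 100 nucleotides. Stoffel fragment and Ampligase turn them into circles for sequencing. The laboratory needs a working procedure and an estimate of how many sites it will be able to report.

The most consequential choice is the dNTP concentration. Enzyme kinetics would suggest a generous supply, yet in this form of inversion probe capture even 500 nM can leave almost no inserts. Correct circles compete with empty and chimeric ones, so faster synthesis need not help. Begin at 5–50 nM with a long fill near 50 °C.

1. Confirm the supply. Maximum demand is genome copies × targets × gap length. For 100 ng of mouse DNA, 35,000 × 400 × 100 nucleotides is about 2.3 fmol, while 25 µL at 5 nM contains 125 fmol.
2. Design arms of about 28 nucleotides with low GC content and few CpGs. Replace CpG-dense targets where possible.
3. Combine 100 ng of DNA with 25 pM of each probe. A tenth of that input leaves most targets poorly covered.
4. Denature, then hybridize for one hour at 54 °C and one hour at 50 °C.
5. Add preheated mix to give 25 µL containing 50 nM dNTPs, 5 U Stoffel fragment, 1.25 U Ampligase, 0.5× Ampligase buffer, 1 mM NAD+ and 375 mM betaine. The enzyme and additive amounts are workable but unoptimized.
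6. Incubate for 16 hours at 50 °C. Short or hot fills can lose over half the insert fraction.
7. Before processing the animals, pilot the full panel at 5, 50 and 500 nM crossed with 50 and 53 °C. This recipe rests on limited human data and results elsewhere are mixed, so verify it in mouse.
8. Sequence the pilot, since library concentration includes empty circles. Classify reads as insert-containing, empty (under five bases between arms) or unrelated, and check for arms from different probes.
9. Among conditions with high insert fractions, select the one bringing the most targets to 20 reads.
10. Collapse reads by identifier and compare methylation with an independent assay.

An unbalanced panel may deliver only about 200 of the 400 sites. If every site is essential, consider multiplex amplicon sequencing.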